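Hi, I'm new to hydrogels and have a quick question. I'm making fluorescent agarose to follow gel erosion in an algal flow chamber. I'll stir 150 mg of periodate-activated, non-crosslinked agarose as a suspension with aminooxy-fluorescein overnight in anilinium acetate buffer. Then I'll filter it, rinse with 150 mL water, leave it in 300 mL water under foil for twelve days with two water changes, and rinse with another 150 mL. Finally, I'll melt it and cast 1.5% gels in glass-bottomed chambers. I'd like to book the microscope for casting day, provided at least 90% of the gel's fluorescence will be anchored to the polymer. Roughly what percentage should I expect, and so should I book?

The anchored percentage depends on two quantities: dye still attached after melting, and all other dye carried into the chamber. Both fluoresce, so a bright gel establishes neither.

For freely dissolved dye, the washing is ample. If the solid retains about 1 mL, three successive 300 mL baths give a nominal dilution above ten million, and twelve days easily covers diffusion through open pores. Foil limits bleaching, and oxime bonds are reasonably stable in cool water. None of these steps is a likely weakness.

The attached quantity, however, may be small. Periodate needs neighbouring hydroxyl groups, which the regular agarose repeat lacks, so aldehydes arise mainly at chain ends and irregular residues. At roughly 100 kDa, 150 mg contains only about 1.5 micromoles of chains. If a tenth acquire a label, less than ten micrograms of retained free dye would breach the 90% requirement.

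That makes the history of the grains important. They remain undissolved throughout labelling and washing, and fluorescein is poorly soluble at the acidic pH of anilinium acetate. Dye that precipitates or lodges in dense polymer stays on the filter with the product and does not obey the dilution calculation. Clear washings would look the same whether the remaining dye was bonded or merely held. Melting then opens the grains for the first time, and heat may also cleave some labelled, oxidised residues. No wash follows, so anything released stays in the gel, and its later escape under flow would resemble erosion.

Plan on roughly 70% anchored, a very uncertain estimate: above 90% is possible, but dye released on melting is too substantial a risk to count on it. Do not book for casting day. Soak the cast gels in daily changes of flow medium, and book once their fluorescence holds steady between changes, probably after several days.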